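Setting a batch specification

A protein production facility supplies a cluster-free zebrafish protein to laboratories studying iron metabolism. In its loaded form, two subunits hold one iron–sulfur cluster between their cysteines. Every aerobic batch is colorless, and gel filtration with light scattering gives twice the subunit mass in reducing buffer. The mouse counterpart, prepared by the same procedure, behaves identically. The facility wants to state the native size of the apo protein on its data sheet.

That entry should stay blank for now. A stray metal such as zinc can occupy the shared cysteine site, leaving a whole batch dimeric and colorless. Reductant does not break this link, light scattering cannot identify it, and the mouse protein may have acquired it too.

The decisive step is strong chelation. Hold a sample overnight at room temperature in 100 mM dipicolinic acid with 25 mM MOPS, pH 7.0. Compare it with untreated material at the same concentration on the same calibrated column, using degassed, reducing buffer. Also test a demonstrably folded variant with alanines replacing the bridging cysteines. Finally, remove the chelator, supply 5 mM DTT and up to twelvefold ferric chloride and sodium sulfide anaerobically overnight, desalt, and size again.

Specify a monomer if stripping splits the dimer, the variant is always monomeric, and cluster restores a colored dimer. Persistence after both mutation and confirmed metal removal favors a real protein interface. Because evidence for this artifact is limited, check the metal content before and after treatment.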